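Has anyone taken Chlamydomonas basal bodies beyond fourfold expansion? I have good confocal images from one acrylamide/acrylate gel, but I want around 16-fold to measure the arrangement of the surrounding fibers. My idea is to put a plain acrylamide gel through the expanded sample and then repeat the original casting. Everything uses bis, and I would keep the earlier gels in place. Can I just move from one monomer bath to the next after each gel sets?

The enlargement you will measure is the expansion held when the last gel sets, multiplied by how much the whole composite then swells. That swelling requires chains to rearrange. However, bis sometimes polymerizes through only one of its two vinyl groups, and the spare group can link into your next gel. Going straight between baths therefore risks coupling networks that should move independently.

Use up those groups before introducing monomer. Rock the expanded gel for 2.5 hours at 37 °C in pure water with 0.2% ammonium persulfate and 0.2% TEMED. Water alone will not work, because the groups belong to the polymer. Clear the initiator with a half-hour water wash at 37 °C and another at room temperature.

Now cast the plain acrylamide gel, and repeat the entire treatment, since it has spare vinyl groups too. Check your fluorescence, then cast and expand the final gel.

Evidence for the size of the improvement is limited, and high expansion is possible without it. Split one preparation into treated and untreated pieces and compare expansion, distortion and fiber continuity.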